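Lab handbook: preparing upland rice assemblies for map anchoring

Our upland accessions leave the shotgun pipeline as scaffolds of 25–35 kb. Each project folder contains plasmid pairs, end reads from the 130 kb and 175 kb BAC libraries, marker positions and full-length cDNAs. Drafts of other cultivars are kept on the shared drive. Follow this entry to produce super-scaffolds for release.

Accept only joins supported at least twice.

1. Finish plasmid scaffolding in ascending insert size, because short links settle adjacency.
2. **Hold back the BACs.** At this stage even dense pairs overshoot neighbors, leaving interleaved chains and a bloated assembly. Skip bridging only if scaffolds already approach BAC length.
3. Choose a close, collinear, independently assembled cultivar. A patchy draft works because its breaks rarely match ours. Without one, bridge using 40 kb fosmid ends.
4. Align, set the identity cutoff from single-copy divergence, and chain hits into unique anchors. Permit small gaps, since repeats vary between cultivars.
5. Link our scaffolds where they occur in succession on one of theirs. This supplies the missing middle range. Record order, direction and estimated gaps without importing bases, so variants stay genuine.
6. Add the 130 kb pairs, the 175 kb pairs and then the map, as BACs can now reach true neighbors.
7. Compare span with the size implied by original scaffolds and unassembled reads to detect inflation. Review cDNA placement and marker order, because a guide can mask rearrangements.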